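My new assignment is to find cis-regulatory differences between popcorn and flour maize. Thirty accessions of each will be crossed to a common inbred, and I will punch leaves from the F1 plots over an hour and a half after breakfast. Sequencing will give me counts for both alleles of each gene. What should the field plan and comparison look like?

The natural move is to sample all the popcorn, then the flour maize, trusting each ratio as internally controlled. Yet over such a morning, ratios shift with collection order at a minority of genes, still numbering hundreds. That comparison would be confounded. Whether clock or location drives the shift is unresolved, so I must balance both. I'll sow the types as neighbouring pairs within randomised blocks, punch along the rows, and record order, time and position. I'll claim only differences that survive fitting block and a cubic in order.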